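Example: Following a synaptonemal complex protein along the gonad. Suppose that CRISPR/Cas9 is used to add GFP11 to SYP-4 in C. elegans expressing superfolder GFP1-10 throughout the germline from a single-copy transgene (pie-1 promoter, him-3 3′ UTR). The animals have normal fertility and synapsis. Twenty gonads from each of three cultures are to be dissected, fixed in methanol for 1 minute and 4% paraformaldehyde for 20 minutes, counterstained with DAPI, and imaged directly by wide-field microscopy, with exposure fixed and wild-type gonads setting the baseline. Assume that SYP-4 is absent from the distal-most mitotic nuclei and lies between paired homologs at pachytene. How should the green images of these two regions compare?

The distal-most mitotic nuclei should look about as dark as those of wild-type gonads, while pachytene nuclei should contain distinct green threads running between the DAPI-stained homologs. There are six threads per nucleus, although they will overlap in a wide-field image.

Because GFP1-10 is present in both regions, one might expect it to glow on its own, lighting up the distal tip or masking the threads. To do so, it would need to form an appreciable amount of chromophore without its partner. However, the missing eleventh strand completes the barrel and supplies a glutamate needed for efficient chromophore maturation, so the free fragment is essentially nonfluorescent. At single-copy expression, any residual emission is negligible beside tissue autofluorescence, and a diffuse glow could not resemble threads anyway.

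Green signal therefore follows SYP-4. Distal nuclei have no GFP11 to complete the fluorophore, whereas at pachytene many tagged molecules are concentrated along each synaptonemal complex. Reconstituted GFP generally retains enough fluorescence after this brief fixation for those tracks to be seen directly.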